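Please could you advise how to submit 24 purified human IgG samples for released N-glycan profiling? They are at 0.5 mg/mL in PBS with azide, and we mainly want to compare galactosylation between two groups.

Your samples should be suitable as they are. Contact the facility before shipping and request PNGase F release, fluorescent labelling and HILIC-UPLC with fluorescence detection, which is well suited to comparing IgG galactosylation. Aim to send 50 to 100 µL of each (25 to 50 µg), which usually allows a repeat, and keep a reserve.

State the buffer and azide concentration on the submission form. PBS and azide are generally acceptable, although some rapid labelling methods need a buffer exchange, best done by the facility on all samples together. Mention any Tris or glycine left from purification, since amines compete for those labels.

Use low-binding screw-cap tubes with coded labels, and include a spreadsheet of IDs, volumes, concentrations, purification method and storage history. Ship early in the week, on dry ice if already frozen or with cold packs if stored refrigerated. Check whether human material requires a biosafety declaration or transfer agreement.

Ask for all 24 to be prepared in one batch, with the groups randomised across the plate and run order. Include a buffer blank and three aliquots of a pooled sample to measure technical variation.

Request chromatograms, relative peak areas and summary percentages for G0, G1 and G2, agreeing beforehand whether sialylated glycans count towards galactosylation. MS confirmation on the pool helps assign overlapping peaks. Released profiles combine Fc and Fab glycans, so choose glycopeptide LC-MS instead if you need Fc-specific or subclass-specific results.

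For the comparison itself, record donor age, sex, pregnancy and inflammatory status, as each affects galactosylation and could explain a group difference.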